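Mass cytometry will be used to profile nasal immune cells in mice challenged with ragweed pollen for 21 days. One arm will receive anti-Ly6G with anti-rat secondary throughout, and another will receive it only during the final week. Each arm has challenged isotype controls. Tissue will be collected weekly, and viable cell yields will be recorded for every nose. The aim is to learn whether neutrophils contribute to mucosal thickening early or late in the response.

The arms will be compared only after establishing what each one lost. Long courses may suppress Siglec-F+ neutrophils more consistently than Siglec-F− neutrophils, whereas a short course may reduce both. With a single neutrophil cluster, a difference in the cells removed could be mistaken for an effect of timing.

1. Circulating cells will be marked with intravenous metal-tagged anti-CD45 shortly before euthanasia. Ly6G will be stained after permeabilisation because treatment blocks its surface detection.

2. Viable, single, extravascular CD11b+ Ly6G+ leukocytes will be partitioned by Siglec-F against a metal-minus-one control. Siglec-F+ clusters will be called eosinophils only if they lack Ly6G.

3. Each subset's fraction of viable cells will be multiplied by the recorded yield to estimate its count.

4. Every arm and week will have subset counts, percentages and depletion estimates reported beside totals. Depletion will be 100 × (1 − mean treated count / mean concurrent control count), with a confidence interval.

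Thickening will be interpreted against the identity and duration of each loss. Existing evidence is limited and inconsistent, so these measurements will test whether the subsets respond differently here.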